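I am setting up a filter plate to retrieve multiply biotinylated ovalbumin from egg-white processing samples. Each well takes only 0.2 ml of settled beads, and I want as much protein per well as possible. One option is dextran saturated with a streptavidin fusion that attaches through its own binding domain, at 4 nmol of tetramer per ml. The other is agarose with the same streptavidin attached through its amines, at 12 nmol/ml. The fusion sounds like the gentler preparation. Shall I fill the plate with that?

Use the agarose. With the bed fixed, rank resins by ligand density multiplied by targets bound per ligand. As starting guesses, allow 1.5 targets per oriented tetramer and 1.0 per amine-coupled tetramer. The fusion then offers 4 × 1.5 = 6 nmol/ml, while the agarose offers 12 × 1.0 = 12 nmol/ml. Gentle attachment preserves binding sites, but that cannot make up for having a third as many molecules. The guesses are untested for ovalbumin, so overload one well of each at your working contact time and subtract the unbound protein from the input.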